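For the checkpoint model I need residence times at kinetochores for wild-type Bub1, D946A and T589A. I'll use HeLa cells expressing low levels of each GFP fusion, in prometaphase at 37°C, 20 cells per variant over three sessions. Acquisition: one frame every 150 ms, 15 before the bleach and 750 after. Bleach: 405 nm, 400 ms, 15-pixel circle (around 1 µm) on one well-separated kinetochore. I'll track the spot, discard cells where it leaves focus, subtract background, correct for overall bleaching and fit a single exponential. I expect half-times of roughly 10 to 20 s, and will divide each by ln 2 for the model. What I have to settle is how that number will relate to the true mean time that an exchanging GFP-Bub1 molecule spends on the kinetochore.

Picture a bleached Bub1 molecule on your kinetochore. It waits, dissociates and is replaced from a largely unbleached cytoplasm. At steady state, provided replacements arrive quickly, recovery follows the off-rate, whatever the on-rate or expression level.

Could differences in mobility set the pace instead? At a rough diffusion coefficient of 1 to 5 µm²/s, free protein refills your spot within a few tenths of a second, against recovery over tens of seconds. A variant would need to diffuse tens of times more slowly to matter, which is implausible for these point substitutions. Immediate rebinding might lengthen the apparent stay slightly, but a small kinetochore is easy to escape.

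Meanwhile, the cell is progressing through prometaphase, and the kinetochore may attach to microtubules and shed some Bub1 during your 112 s recording. A large loss would lower the plateau and shorten the fitted half-time. However, Bub1 declines only partly, generally over minutes, while most of your recovery occurs within the first 40 s or so. I would expect a modest error, which unbleached kinetochores in the same movies can help you gauge.

Your half-time divided by ln 2 should therefore be a good estimate of the true mean residence time of exchanging GFP-Bub1 for each variant, about 14 to 29 s for the half-times you expect. The 400 ms bleach is short by comparison, and the recording covers roughly four to eight time constants. Leave the plateau free in the fit, and treat any non-recovering fraction separately in the model.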